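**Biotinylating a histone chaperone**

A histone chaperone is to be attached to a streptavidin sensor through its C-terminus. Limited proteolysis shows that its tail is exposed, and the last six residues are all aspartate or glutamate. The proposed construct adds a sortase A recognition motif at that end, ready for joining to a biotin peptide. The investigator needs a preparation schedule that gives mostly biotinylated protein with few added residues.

A schedule based on exposure alone would probably overestimate the yield. Acidic residues clustered immediately before the motif can slow sortase even on a disordered chain, leaving substrate after hours of incubation.

The main remedy belongs at the cloning stage. When the five or so preceding residues are strongly acidic, as here, separate them from the motif with a single glycine. Retain the usual glycine following the motif. Budget around four hours at room temperature for nearly complete ligation. Where speed outweighs native sequence, ten residues of glycine and serine can shorten this to around 30 minutes.

These times apply to heptamutant enzyme with a 200-fold excess of triglycine, and they rest on narrow evidence. Set the actual schedule with a small reaction containing the biotin peptide at its working concentration. Record intact mass spectra half-hourly for four hours. After deconvolution, divide the product area by the combined areas of product, substrate and hydrolyzed protein, including each one's solvent adducts. Harvest at the plateau, and compare histone binding with that of unmodified chaperone.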